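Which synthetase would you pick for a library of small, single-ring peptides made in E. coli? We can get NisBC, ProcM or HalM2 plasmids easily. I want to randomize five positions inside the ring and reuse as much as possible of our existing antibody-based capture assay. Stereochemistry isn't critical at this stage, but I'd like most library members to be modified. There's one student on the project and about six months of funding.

I'd pick ProcM. It naturally modifies about 30 very different precursors, works as a single enzyme in E. coli, and has a good record with randomized libraries. NisBC needs two enzymes plus glutamyl-tRNA, so I'd reserve it for nisin-like rings. HalM2 is faster, but its tolerance of diverse libraries is less established.

- Start from a well-characterized ProcA precursor such as ProcA2.8, keeping the leader and one native ring with five internal positions.
- Use NDT codons for about 250,000 variants without stops. They do encode Cys and Ser, so some members will form alternative products. A custom codon mix avoids this.
- Put your existing antibody epitope before the leader, where it should escape modification. If your assay requires leader removal, put it after the core, where it becomes part of the substrate and should lack Ser, Thr and Cys. I'd use HA there, because FLAG near the ring can prevent cyclization by ProcM, possibly through its dense charge. If your assay relies on FLAG, test both versions of the parent.
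- Coexpress from a Duet vector in BL21(DE3), starting with 0.1 to 0.5 mM IPTG at 18 °C for 20 hours.

Spend the first six weeks testing the parent and about 20 random clones by MALDI and in your capture assay, including a no-enzyme control. Cyclization doesn't change the mass, so check for free cysteine with N-ethylmaleimide, which adds 125 Da. If most clones cyclize, build the library. Otherwise, swap any charged tag near the ring, then try another ProcA scaffold or fix the residue next to the dehydration site before switching enzymes.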